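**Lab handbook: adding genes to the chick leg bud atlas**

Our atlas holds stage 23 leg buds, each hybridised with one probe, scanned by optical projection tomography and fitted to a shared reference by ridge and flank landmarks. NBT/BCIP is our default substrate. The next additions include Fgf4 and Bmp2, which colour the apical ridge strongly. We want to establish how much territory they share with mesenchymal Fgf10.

1. **Detect strong ridge expression with a peroxidase-linked antibody and fluorescent tyramide.** Dark NBT/BCIP erases the ridge from the autofluorescence image. Its mapped signal then sinks into the mesenchyme and falsely overlaps Fgf10.
2. **Omit glutaraldehyde from these buds.** It raises background. Fix the unstained reference in 4% paraformaldehyde with 0.2% glutaraldehyde, because there you want bright anatomy.
3. **Scan a development series for any chromogenic probe.** You need a visible pattern without holes in the autofluorescence.
4. **Fit and inspect a thin-plate spline on anatomy before applying it to signal.** A poor fit misplaces expression.
5. **Take the voxelwise median of about four or more buds.** This suppresses outliers, although errors common to all buds remain.
6. **Map a ridge-only marker against an adjacent mesenchyme-only marker.** The error has no established size, so their overlap is your yardstick. Record overlaps of comparable depth as unresolved.
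7. **Verify shared territory on sections.** Fluorescence can reduce false overlap, but the atlas still cannot reliably distinguish adjoining layers, and genes such as Bmp2 can really occupy both.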